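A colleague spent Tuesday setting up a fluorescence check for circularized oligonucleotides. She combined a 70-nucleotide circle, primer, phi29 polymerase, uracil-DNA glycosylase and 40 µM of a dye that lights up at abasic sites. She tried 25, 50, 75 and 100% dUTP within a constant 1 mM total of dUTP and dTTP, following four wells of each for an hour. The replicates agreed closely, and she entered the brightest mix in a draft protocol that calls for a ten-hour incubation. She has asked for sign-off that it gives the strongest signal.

I would not sign this off yet, because the mix was selected at one hour and will be used at ten. When amplification, uracil removal and labeling run together, the order of brightness can reverse. Abundant dUTP gives a head start lasting around 100 minutes, but fractions under about 2% tend to be brighter in the end. Close agreement among early replicates says nothing about whether the curves cross later.

The range is also too narrow. Even her lowest fraction is more than ten times the likely optimum, so simply incubating the same four mixes for longer would miss it.

I recommend these revisions.

1. Define the selection criterion as corrected fluorescence at ten hours.

2. Use 0, 5, 10, 20, 100 and 1,000 µM dUTP, adding dTTP to reach 1 mM. These correspond to 0, 0.5, 1, 2, 10 and 100%. Keep the other components fixed. Reasonable starting values are 1 mM of each other nucleotide and 20 U/mL glycosylase at 37 °C.

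3. Compare possible sites with available dye. Sites are approximately the dUTP fraction multiplied by the dUTP and dTTP consumed. If the whole pool is used, her 40 µM dye is matched at 4%, and further uracil cannot add labels. This arithmetic does not locate the optimum.

4. Collect the entire ten-hour trace, subtract the wells without dUTP, and compare endpoints. Note whether the sparse-uracil wells are still gaining after the others flatten.

5. Extend the series downward if 0.5% comes first. Then put the replicate wells into the winner and its neighbors.

The probable explanation is that crowded dyes quench one another and weaken the duplex in which they shine best. That mechanism is unconfirmed, and the numbers may differ for her circle. The protocol should record the advantage she actually measures and require a new titration after any change of template, enzyme, dye or nucleotide concentration.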